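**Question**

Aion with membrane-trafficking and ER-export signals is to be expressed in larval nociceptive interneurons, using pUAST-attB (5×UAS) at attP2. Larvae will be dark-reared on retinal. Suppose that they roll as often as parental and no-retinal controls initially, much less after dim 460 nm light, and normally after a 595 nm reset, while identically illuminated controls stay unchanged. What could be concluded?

**Model answer**

A direct effect of light on behaviour is excluded by the unchanged controls.

The design uses a delivery-enhanced tool and treats its off state as normal. That assumption can fail when efficient delivery is joined to high production. From 20×UAS, this opsin impairs nociception before activation, for an unknown reason, leaving less response to suppress.

The problem requires excessive expression, however, and this line uses the weaker vector, which is known to suffice in these neurons. Its initial agreement with controls shows that the starting point is sound.

The ordinary reading therefore holds. Activity in these interneurons is needed for the full rolling response, and its inhibition is reversible. Some remaining rolling is expected with this silencer and doesn't call for stronger expression. The line can be used as it stands.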